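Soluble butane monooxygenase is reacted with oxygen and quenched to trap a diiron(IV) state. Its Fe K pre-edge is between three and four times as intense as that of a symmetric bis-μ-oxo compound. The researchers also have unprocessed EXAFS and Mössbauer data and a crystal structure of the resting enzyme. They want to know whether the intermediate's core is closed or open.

**1. What does the intensity establish?**

It shows that at least one iron lies far from centrosymmetry. Any short, covalent, unevenly placed Fe–O bonds mix 4p character into the 3d orbitals, whether they bridge or not. A skewed closed core can thus be about four times as intense as a symmetric one, rivaling open cores. Only one computed model underlies that factor, so how often this happens is unknown.

**2. Which observations distinguish the possibilities?**

The Fe–Fe distance and the equivalence of the irons do. EXAFS should place closed cores around 2.8–3.0 Å and open ones from about 3.2 Å upward. The skew that brightens a closed core also pulls its isomer shifts apart, so a lone narrow Mössbauer doublet weighs against it. Two doublets are inconclusive, since open cores can also give them.

**3. How should the researchers reach an assignment?**

They should build symmetric closed, skewed closed, and open structures in the protein, with varied protonation and hydrogen bonding, and recompute those distance ranges. Next, they should simulate each Mössbauer spectrum using both calculated shifts and the experimental quadrupole splitting. They should accept a structure only if it alone reproduces the distance, the doublet pattern, and the pre-edge together.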